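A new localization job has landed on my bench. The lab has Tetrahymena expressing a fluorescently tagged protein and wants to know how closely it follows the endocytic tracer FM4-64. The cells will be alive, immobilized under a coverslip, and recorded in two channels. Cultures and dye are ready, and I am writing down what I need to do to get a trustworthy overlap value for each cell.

Cell selection deserves most of my attention. Even healthy-looking cells may develop dye-laden bodies resembling multivesicular phagosomes, which I could mistake for endosomes. Waiting on the slide makes this likelier, and so does polyethylene oxide. I will therefore remount frequently and look through each cell using FM4-64 alone, checking for phagosome-sized structures with vesicles inside. Only cells with few or none will be imaged and scored. Since accounts of the effect are qualitative, I will note rejections and mounting times, then see whether my overlap values change as slides get older.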